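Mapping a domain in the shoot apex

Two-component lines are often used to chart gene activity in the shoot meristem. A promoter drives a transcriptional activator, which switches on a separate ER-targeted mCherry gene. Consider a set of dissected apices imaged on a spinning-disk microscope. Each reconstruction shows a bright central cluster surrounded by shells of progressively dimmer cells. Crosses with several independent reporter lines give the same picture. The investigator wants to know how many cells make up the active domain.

Such a picture can arise from graded transcription or from a sharply bounded source whose product spreads. Although ER-resident protein generally stays in its cell, an ER-targeted construct can also yield free mCherry. Incomplete targeting, or translation from an internal start codon beyond the signal peptide, may be responsible. At about 27 kDa, the free protein passes readily through plasmodesmata. Counting all red cells then overestimates the domain. Independent lines reproduce the error because they carry the same construct, and nontransgenic apices reveal only autofluorescence.

The two explanations predict different locations for the signal within a dim cell, so the procedure begins there.

First, acquire thin confocal sections through the nuclei of dim cells at high magnification, with exposure chosen for those cells. Avoid projections, which can conceal a dark nucleus.

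Second, classify each layer. A network and a ring enclosing a dark nucleus mark ER protein. Fluorescence throughout the nucleus and cytoplasm marks free protein. A haze that disregards cell outlines suggests optical spillover, which is common in thick samples on a spinning disk.

Third, relate intensity to distance from the cluster. A decline supports movement when the signal is nuclear and cytoplasmic, but proves little by itself.

Fourth, count only cells with clear ER signal, remembering that dividing cells pass protein to their daughters. Cells with free signal alone are probable recipients, although they might also express weakly.

Fifth, cross the same driver to an ER-targeted CFP or YFP reporter, or to a bulky tandem fluorophore. Loss of the dim shells at comparable sensitivity suggests an artifact. RNA in situ hybridization tests the boundary independently.

This behavior is known from roots, its cause is unsettled, and no numerical correction exists. It may be slight with weak promoters or symplastically isolated cells, so each apex reporter needs these checks before a halo is assumed.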